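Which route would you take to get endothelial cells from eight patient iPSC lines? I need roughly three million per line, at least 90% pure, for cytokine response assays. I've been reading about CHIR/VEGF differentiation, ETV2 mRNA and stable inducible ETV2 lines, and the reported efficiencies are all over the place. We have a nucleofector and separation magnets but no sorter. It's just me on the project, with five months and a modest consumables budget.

I'd use CHIR/VEGF followed by CD144 magnetic selection. The beads make variable efficiency tolerable, since even a 20% differentiation can give you over 90% purity, and three million cells is a modest target.

Following Patsch and colleagues (2015), seed single cells on Matrigel at roughly 35,000 to 45,000/cm² with ROCK inhibitor. The next day, start three days of 6 to 8 µM CHIR plus 25 ng/mL BMP4 in N2B27, then give two days of 200 ng/mL VEGF plus 2 µM forskolin in StemPro-34. Select on day 6, using a second column if purity falls short. Expand on fibronectin in EGM-2 with 50 ng/mL VEGF and 10 µM SB431542, and freeze at passage 1. Budget one or two six-well plates per line per run.

Spend the first month piloting two lines, then test three CHIR doses on each remaining line, since dose and density explain much of the variability. Use months two to four for three independent differentiations per line, mixing patients and controls within batches, and keep the last month for assays.

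ETV2 mRNA, nucleofected after two days of CHIR, is my fallback for lines stuck below about 10%. It is less line dependent, but the RNA adds cost. Stable inducible lines pay off for years of large-scale work, but making and validating eight could consume most of your time.

Assay at a matched passage, confirm CD31/CD144 purity, and remove SB431542 about 48 hours beforehand. Pilot 10 ng/mL TNF alongside HUVECs early, because VCAM-1 induction can be weak in iPSC-derived cells and ICAM-1 may be your better readout.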